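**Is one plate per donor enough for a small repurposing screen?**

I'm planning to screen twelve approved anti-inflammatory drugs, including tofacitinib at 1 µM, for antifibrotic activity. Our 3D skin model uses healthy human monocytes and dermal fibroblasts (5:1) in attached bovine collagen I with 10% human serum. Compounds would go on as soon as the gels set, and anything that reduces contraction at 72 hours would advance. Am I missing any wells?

**Accepted answer**

You need a duplicate plate that receives its compounds at 24 hours. Your present layout would miss an active drug already in your set. In this model, 1 µM tofacitinib leaves contraction strong when applied at the beginning, but inhibits it strongly when applied a day in.

Don't move the entire screen to the second day, though. The TGF-β receptor blocker SB-505124, at 5 µM, reduces contraction with immediate dosing and loses that effect if you wait 24 hours. You can't tell from these two which time your other eleven drugs will need, even if some also target JAK.

Put vehicle wells on both plates. Use SB-505124 as the positive control on the early plate and tofacitinib on the late one, confirming that they behave this way with your fibroblast donors. Read both plates 72 hours after casting, and include a viability assay to weed out toxic hits. Should tofacitinib fail on both, check that it lowered phospho-STAT3 before writing off JAK.

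Advance any drug that reduces contraction at either time while sparing the cells.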